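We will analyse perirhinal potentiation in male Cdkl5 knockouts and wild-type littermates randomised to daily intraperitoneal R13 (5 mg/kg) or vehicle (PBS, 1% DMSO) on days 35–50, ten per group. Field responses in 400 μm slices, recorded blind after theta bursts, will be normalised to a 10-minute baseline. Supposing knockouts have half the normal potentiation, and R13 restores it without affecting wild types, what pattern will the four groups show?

Let's imagine that we obtained a misleading pattern and work backwards. Every animal is injected, so our controls cannot reveal an effect of injection stress or DMSO itself. At a typical 10 mL/kg, 1% DMSO supplies roughly 0.1 g/kg, a low dose, and the slices are then washed in artificial cerebrospinal fluid. Daily handling could shift potentiation somewhat, but all four groups share it. To change the pattern, it would need to nearly abolish potentiation or affect one genotype very differently, and neither is likely with this mild regimen.

We should also consider what normalisation hides. If R13 changed baseline transmission, percentage potentiation could change simply because the responses started nearer to or further from their ceiling. Mimicking a doubling would take a large shift, however, and setting each slice's stimulus to a similar submaximal response, as is usual, guards against that.

We should therefore see three similar groups and one low group. Vehicle-treated wild types, R13-treated wild types and R13-treated knockouts will show normal potentiation, while vehicle-treated knockouts will show about half the increase above baseline. For illustration, if normal responses settle at 140% of baseline, vehicle-treated knockouts will settle near 120% and the other three groups near 140%. That is a genotype-by-treatment interaction, with R13 raising potentiation only in the knockouts.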